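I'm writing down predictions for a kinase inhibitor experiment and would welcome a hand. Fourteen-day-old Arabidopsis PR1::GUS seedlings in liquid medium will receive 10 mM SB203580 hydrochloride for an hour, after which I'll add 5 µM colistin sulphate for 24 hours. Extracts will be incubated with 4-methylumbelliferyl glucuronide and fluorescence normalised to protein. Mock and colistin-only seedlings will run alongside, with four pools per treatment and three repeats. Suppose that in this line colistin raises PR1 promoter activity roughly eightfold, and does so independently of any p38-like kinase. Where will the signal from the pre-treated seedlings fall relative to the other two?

Let's draw mock at 1 and colistin alone at 8. If the inhibitor blocked only p38-like kinases, we would draw the third bar at 8 too. Before doing so, we need to look at the dose. SB203580 is normally used on cells at around 1 to 20 µM, so 10 mM is roughly a thousand times the usual level, about 4 grams per litre. With no washout described, it stays there for 25 hours.

Would it still be selective? It competes at the ATP site and already inhibits other kinases at tens of micromolar. Even if only 1% were available inside the cells, we would have about 100 µM. Some may precipitate as the medium partly neutralises the salt, but that would hardly restore a clean, selective treatment.

Then we have the hydrochloride itself. Ten millimolar of the salt of a weak base can overwhelm lightly buffered plant medium, plausibly pushing it to around pH 4 or below. Together with broad kinase inhibition, that is likely to injure the seedlings and impair the transcription and translation needed to make GUS. Stress can sometimes induce PR1, but at this exposure suppression is more likely. Normalising to protein cannot restore reporter that was never made, and neither planned control experiences these conditions.

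So we should predict a signal far below colistin alone, probably near mock, and possibly lower if the tissue is badly damaged. It would look like a requirement for a p38-like kinase even though none exists. We should check whether 10 mM is the stock concentration or a slip for 10 µM, then use about 10 µM with matched pH, an inhibitor-only group and a viability check. At that dose we would expect the pre-treated seedlings to stay near eightfold.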